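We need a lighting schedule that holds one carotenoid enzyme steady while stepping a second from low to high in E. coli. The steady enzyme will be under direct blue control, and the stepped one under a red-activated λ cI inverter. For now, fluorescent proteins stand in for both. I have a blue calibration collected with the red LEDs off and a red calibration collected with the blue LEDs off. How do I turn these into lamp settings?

Recalibrate with both colors together before calculating any schedule. Your blue curve was collected when cI was highest, and cI can depress a circuit it was never wired to. As you step up red light, cI falls, so the supposedly steady enzyme may rise. A correction for protein burden would add blue light and worsen that drift.

First, mark the expected cI level at each planned step. Next, measure both reporters over a red-by-blue intensity grid, including zeros and red levels around 1–2 µW/cm², where bacteriophytochromes may already respond. At each inducing blue level, calculate R as the blue reporter's background-corrected fluorescence per OD with red on, divided by that with red off. R above one suggests suppression by the repressor, while R below one suggests burden.

Repeat with an inverter-free red circuit. If the red dependence vanishes, consider using that design, allowing for its reversed response and a maximum that may be about sevenfold lower. Otherwise, select each pair of lamp settings from the full grid, adjusting blue at every red step to hold its reporter constant.

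The suppression is documented only narrowly and has no established general size. Verify the schedule with the real enzymes, whose burden could outweigh it.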